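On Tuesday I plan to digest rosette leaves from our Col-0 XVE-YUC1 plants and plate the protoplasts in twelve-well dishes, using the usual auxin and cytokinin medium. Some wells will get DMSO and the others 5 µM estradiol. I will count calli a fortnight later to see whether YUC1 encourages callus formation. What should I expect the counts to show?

I need to plate wild type alongside and give it every treatment, especially DMSO alone. I should expect my line to form callus more often than wild type before I add any estradiol, probably because leaky YUC1 supplies a little useful auxin. At 5 µM, I should expect no advantage over wild type. With only my two original groups, I would miss the gain in the control and might call YUC1 inhibitory. The advantage does hold at 0.1 µM, so I will add that dose, keep DMSO at 0.1%, and compare genotypes at all three.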